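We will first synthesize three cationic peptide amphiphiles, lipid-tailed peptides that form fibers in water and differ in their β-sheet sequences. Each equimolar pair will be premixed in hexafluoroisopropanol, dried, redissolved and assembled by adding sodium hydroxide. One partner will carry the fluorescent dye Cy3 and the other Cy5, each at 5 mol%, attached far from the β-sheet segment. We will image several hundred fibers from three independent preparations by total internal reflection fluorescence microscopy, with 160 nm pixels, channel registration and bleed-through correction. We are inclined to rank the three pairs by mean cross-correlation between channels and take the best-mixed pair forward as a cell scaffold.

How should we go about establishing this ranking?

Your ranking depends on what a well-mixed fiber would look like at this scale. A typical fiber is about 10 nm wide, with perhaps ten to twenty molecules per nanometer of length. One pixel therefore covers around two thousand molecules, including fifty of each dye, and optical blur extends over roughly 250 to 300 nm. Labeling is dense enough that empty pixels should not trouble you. But do those hundred labeled molecules behave like the nineteen hundred you cannot see? Each carries a bulky, hydrophobic group that could alter which neighbors it prefers, and Cy3 and Cy5 need not alter that equally. If the score reflects only the peptides, exchanging the dyes between partners should leave it unchanged.

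Nothing in your design tells me whether it would. What has been found experimentally in such fibers, though only a few kinds, is that the exchange can shift both the average correlation and its spread, despite low loading and a distant attachment site. No dependable direction is established, so averaging the two versions need not fix it. Optical blur adds a separate limit, since small domains will look like a blend.

I would choose the scaffold using unlabeled material, looking for nonadditive circular dichroism and for partners whose hydrogen/deuterium exchange rates converge by mass spectrometry. Make both conjugates of each peptide and image both assignments, setting aside any imaging order that changes. Agreement between the label-free methods would give me reasonable confidence in a qualitative order.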